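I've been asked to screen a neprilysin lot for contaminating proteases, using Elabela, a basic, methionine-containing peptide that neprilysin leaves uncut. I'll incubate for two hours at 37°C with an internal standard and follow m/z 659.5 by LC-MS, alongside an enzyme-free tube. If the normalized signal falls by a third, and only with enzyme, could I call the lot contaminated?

Uneven injections are the obvious worry, but the internal standard covers those. What bothers me is letting one form of a molecule stand for all of it, because whatever changes form will seem to vanish. People counting astrocytes by the marker S100B have this trouble: cells lacking it go uncounted.

My marker is a mass, and one oxygen on a methionine changes it. With neprilysin, nearly half of Elabela can be oxidized by two hours while remaining uncut. I could reject a good lot. Nor would the enzyme-free tube protect me, since oxidation may depend on the preparation.

So I'll scan the first and last aliquots for fragments and oxidized peptide, then record 662.1 and 664.8 alongside 659.5 throughout. I'll sum the full-length areas, divide by the standard, and suspect contamination only if that total falls as fragments grow.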